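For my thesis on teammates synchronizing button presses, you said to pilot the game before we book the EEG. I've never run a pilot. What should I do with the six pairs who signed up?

Run them through the game as you would in the real study, just without EEG. Use the first two pairs to find problems, fix those, then run the other four on an unchanged version. Check first that your ethics approval covers piloting.

Book 45 minutes per pair. Take consent, read scripted instructions, and give ten practice trials, followed by your full task, or about 60 trials each of cooperative and solo pressing if that's undecided. Keep them from seeing or hearing each other's presses. Afterward, ask separately what was confusing, when they got bored and what strategy they used.

Open the data after the very first pair, and confirm that every trial has its condition, cue time and both press times. Then plot the reaction times and the gap between presses. You're hoping for smaller gaps during cooperation than solo play, and for real partners than for people matched across different pairs. Six pairs can show a pattern, but don't rely on significance tests.

If success is above roughly 90% or below 40% after practice, adjust the scoring window. Fast reactions are naturally similar, so pairs may win without coordinating. How often varies, so check by having the first two pairs finish with a block of reacting as fast as possible. If that wins as often, or everyone races anyway, have them wait about three seconds after the cue, or narrow the window smoothly for responses under about 1.6 seconds. If you narrow it, tell them that responding fast makes the task harder, without giving the formula or breakpoint.

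Book the EEG once the last few sessions run cleanly and most pairs show coordination, and recruit fresh pairs for it, since these will be practiced.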